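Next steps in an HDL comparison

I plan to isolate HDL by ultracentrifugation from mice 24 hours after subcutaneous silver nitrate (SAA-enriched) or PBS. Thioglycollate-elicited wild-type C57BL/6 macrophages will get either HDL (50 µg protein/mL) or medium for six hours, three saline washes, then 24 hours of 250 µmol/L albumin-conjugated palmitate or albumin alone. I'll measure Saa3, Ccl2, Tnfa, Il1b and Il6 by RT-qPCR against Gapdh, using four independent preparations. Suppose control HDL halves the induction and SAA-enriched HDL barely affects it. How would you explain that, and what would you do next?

If this result misled me, where would the fault hide? The macrophages make SAA3, which could load onto the added HDL. But strong induction comes with palmitate, after the HDL has been washed away. Beforehand I'd expect roughly nanograms per millilitre against 50 µg/mL of HDL protein, far too little to remodel it, and contaminating the control HDL would tend to narrow the difference anyway.

The likelier gap is attribution. Silver nitrate changes HDL lipids and other proteins too, and equal total protein means less apoA-I when SAA is abundant. That could account for part of the lost protection, although the functional difference would still be real.

I would conclude that acute inflammation makes HDL less anti-inflammatory. Most likely, control HDL removes membrane cholesterol and leaves the cells less responsive to palmitate, which explains protection surviving the washes, while SAA-enriched HDL does this poorly. Next I'd test HDL from silver nitrate-treated Saa1/Saa2 knockout mice, and control HDL loaded with endotoxin-free SAA. Restored protection in the first and lost protection in the second would implicate SAA itself. I'd also compare doses matched for apoA-I and measure cholesterol efflux and lipid rafts.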